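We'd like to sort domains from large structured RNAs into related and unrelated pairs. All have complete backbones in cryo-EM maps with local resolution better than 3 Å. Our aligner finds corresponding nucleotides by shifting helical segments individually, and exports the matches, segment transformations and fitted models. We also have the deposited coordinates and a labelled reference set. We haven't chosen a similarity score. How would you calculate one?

Most people would first ask about map quality, but your local resolution is adequate for comparing backbone paths.

I would look instead at the fitted models, in which one object has been rebuilt to resemble another. Wherever components are generic and their layout is distinctive, measuring after such rebuilding throws away much of what identifies the object.

In protein domains, this lowers the RMSD of unrelated pairs enough to make them harder to reject. I suspect the same for your RNAs, whose helices are nearly interchangeable, though it needs testing. Scoring the fitted models could group domains whose helices actually point in quite different directions, even if you restrict the number of shifts.

Of the three exports, use only the matches. Look up one atom per matched nucleotide, such as C1′, in the deposited coordinates, and calculate RMSD after a single rigid superposition of all N pairs, trimming none. Combine it with length as RMSD − mN, fitting m and the cutoff on part of your RNA reference set.

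On the families you held back, compare this with the fitted-model score at equal sensitivity, treating hard decoys separately from random pairs. Look at any true relatives lost through hinge motion. If RNA behaves as proteins do, the single rigid fit should reject more unrelated pairs, and that is the score to adopt.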